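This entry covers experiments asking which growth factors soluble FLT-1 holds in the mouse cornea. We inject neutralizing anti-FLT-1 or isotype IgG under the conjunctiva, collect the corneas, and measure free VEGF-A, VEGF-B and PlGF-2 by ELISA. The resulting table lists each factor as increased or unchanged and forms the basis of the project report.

Complete these steps before interpreting any "unchanged" entry.

1. Preload FLT-1-coated, blocked wells with each factor separately, because an antibody can dislodge one and spare another at overlapping sites.
2. Then add antibody or isotype for about six hours, keeping ligand constant. Reversing the order tests only prevention of binding.
3. Wash, detect retained factor, and subtract background. Calculate 1 − (antibody signal / isotype signal) to estimate release.
4. If release fails, record "inconclusive" and measure complexes or deplete FLT-1, because a pool that stays bound is invisible to a free-ligand assay.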